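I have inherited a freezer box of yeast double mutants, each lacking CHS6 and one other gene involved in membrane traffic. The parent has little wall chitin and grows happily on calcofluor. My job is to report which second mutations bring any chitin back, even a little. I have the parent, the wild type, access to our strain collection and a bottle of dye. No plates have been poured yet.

The words "even a little" decide my medium. My instinct is YPD with plenty of dye, but that risks two errors. At 50 µg/mL a partial suppressor can look fully resistant, and at 100 µg/mL a trafficking mutant can fail without having gained chitin.

So I will use 50 µg/mL in synthetic complete agar, where chitin production is reportedly higher. Calcofluor precipitates in that medium unless it is buffered, so I will add one volume of sterile 0.7 M potassium phosphate, pH 7.0, to nine of cooled molten agar before the dye.

This advice rests on very few mutants, so I need a pilot. I want the lowest dose that separates chs6Δ apl6Δ, a weak positive, from chs6Δ while sparing chs6Δ apl1Δ, my check on nonspecific sensitivity.

Then I will spot tenfold dilutions, with matching dye-free plates to expose slow growers, and read them after two and three days at 30°C. I will keep every reproducible, dye-dependent difference from the parent, and measure chitin in those strains and any doubtful negatives before reporting restoration.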